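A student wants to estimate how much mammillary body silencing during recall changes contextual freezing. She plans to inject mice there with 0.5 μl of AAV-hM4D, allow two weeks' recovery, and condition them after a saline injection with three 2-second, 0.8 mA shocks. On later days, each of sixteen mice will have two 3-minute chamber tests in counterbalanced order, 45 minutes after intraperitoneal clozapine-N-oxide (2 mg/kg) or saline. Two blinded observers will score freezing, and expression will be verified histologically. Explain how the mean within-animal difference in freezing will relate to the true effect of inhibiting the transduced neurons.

I start with what differs between a mouse's two tests. The surgery, viral expression, conditioning and injection procedure are shared. What remains is receptor activation, the drug itself and test order.

The drug does not cancel on subtraction, because it is present on only one day. Some clozapine-N-oxide converts to clozapine, which could alter anxiety or movement without hM4D. It cannot have changed the original learning, since conditioning followed saline, so I need only consider recall and performance. To matter, it would have to shift freezing by a fair fraction of the silencing effect, say roughly ten percentage points against an effect of twenty. At 2 mg/kg, conversion yields little clozapine, and I would expect a shift of a few points at most, well short of sedation. That low exposure also makes it unlikely to be a strong enough internal cue to disrupt retrieval. Mice given a control virus and the same injections would measure this term, which would be most useful if her effect proved small.

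Does order cancel? The first unshocked test may cause some extinction, but three minutes is brief after three 0.8 mA shocks. With eight mice in each order, a general decline contributes equally to both treatments. Only unequal carryover would survive, for example if silencing altered extinction during the first test, and that would be a fraction of an already modest decline. Drug action itself should have ended between test days.

I therefore expect the mean drug-minus-saline difference to be a reasonable, approximately unbiased estimate of the effect of inhibiting the transduced neurons during recall, with a negative value meaning that inhibition reduces freezing. Two weeks for expression and 45 minutes for drug action are both adequate. The estimate applies to the degree of inhibition hM4D achieves, and her histology will establish how closely those neurons correspond to the mammillary bodies.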